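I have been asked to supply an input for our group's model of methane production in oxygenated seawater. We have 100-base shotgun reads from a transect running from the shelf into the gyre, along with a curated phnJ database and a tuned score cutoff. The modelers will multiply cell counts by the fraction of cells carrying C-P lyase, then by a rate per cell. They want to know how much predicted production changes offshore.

Any error in my fraction passes straight into their prediction, so I cannot rest it on phnJ alone. Each read covers about 33 amino acids and could come from a protein with another function, however good our references are. One marker can run roughly tenfold above an obligate partner, or trend the opposite way. Background would matter most where carriers are rare, flattening the contrast the modelers want.

1. I will count phnI, phnJ and phnM separately, after confirming their co-occurrence in reference genomes and noting extra copies, especially of phnM.

2. For each gene, I will calculate prevalence as (hits ÷ gene length ÷ mean copies per carrier), divided by the mean of (hits ÷ gene length) across several universal single-copy genes.

3. The decisive check is whether partner ratios are near one within each sample. Counting error and scatter among the single-copy genes give me a rough tolerance.

4. I will tabulate best-hit taxonomy by gene and habitat. Lineages abundant for one subunit but missing for another are suspect, so I will recalculate with those supported by all three.

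5. Where a gene is in excess, I will raise the identity cutoff, search its reads against a general protein database, look for pileups on one reference segment, and inspect neighboring genes in assemblies. False matches are only the likely explanation, since sparse references could also depress the lowest count. A successful correction should bring the partners together.

6. I will claim an offshore trend only if all three show it. Two could share the same suspect lineages.

7. If disagreement remains, I will hand over every estimate, provisionally favor the lower, taxonomically plausible ones, and request a model run with each.

I must also tell the modelers that even matching counts show only genetic potential.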